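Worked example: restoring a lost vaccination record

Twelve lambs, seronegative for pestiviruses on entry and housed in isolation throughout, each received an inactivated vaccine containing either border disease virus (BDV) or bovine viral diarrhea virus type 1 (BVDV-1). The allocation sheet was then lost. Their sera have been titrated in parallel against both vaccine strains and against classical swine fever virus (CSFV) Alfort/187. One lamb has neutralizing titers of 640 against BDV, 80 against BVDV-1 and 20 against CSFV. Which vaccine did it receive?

Before ranking titers, ask whether the antibodies could have been raised against something the panel represents poorly. That is a real concern in sheep with unknown field exposure. A CSFV-related ovine pestivirus can induce antibodies that react weakly with genotype 1 CSFV, such as Alfort/187, and so pass for BDV unless genotype 2 strains are also tested.

These lambs, however, began without antibodies and stayed in isolation. Their only pestivirus exposure was one of two known antigens, and both are on the panel. Additional CSFV strains would contribute nothing to the decision, and the ordinary fourfold rule applies.

Divide the highest titer by the next highest. Here, 640 divided by 80 is eight, which clears the threshold of four, so the lamb is assigned to the BDV vaccine. Its small CSFV titer is consistent with ordinary cross-reaction among pestiviruses.

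Repeat the calculation for the other eleven lambs, leaving any with a ratio below four unassigned. Note in the restored record that the allocations were inferred from serology.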